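The Speilberg scale is meant to grade the damage that injected vaccines do to fish. It mostly scores abdominal adhesions, however, so a trout with abnormal pigment or fluid but no adhesions passes as nearly unharmed.

Yeast growth tests are meant to identify phosphate transporters. When phosphate is the only phosphorus source, a weak transporter can be missed, probably because it must feed the whole cell before anything shows. Both methods overlook real effects that fail an added condition.

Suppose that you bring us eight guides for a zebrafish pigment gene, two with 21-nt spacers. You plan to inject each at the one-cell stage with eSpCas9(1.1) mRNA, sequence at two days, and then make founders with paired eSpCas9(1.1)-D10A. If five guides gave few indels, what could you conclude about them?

Your trial adds a condition too. The nuclease needs both its HNH and RuvC domains, while D10A uses only HNH. RuvC cutting is thus your equivalent of adhesions or full growth, and requiring it could make usable guides look useless.

In human cells, guides that are weak with this nuclease, including extended or truncated ones, can work well in nickase pairs. Poor RuvC cutting may be irrelevant there, or a strong partner may compensate. In embryos this is only a suspicion, so conclude just that the five perform poorly with the nuclease. We recommend injecting opposite-strand, PAM-out pairs, up to roughly 100 bp apart, with the nickase itself. Give each guide several partners, whatever its length, sequence across both nicks, and drop it only if all its pairs clearly lose.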